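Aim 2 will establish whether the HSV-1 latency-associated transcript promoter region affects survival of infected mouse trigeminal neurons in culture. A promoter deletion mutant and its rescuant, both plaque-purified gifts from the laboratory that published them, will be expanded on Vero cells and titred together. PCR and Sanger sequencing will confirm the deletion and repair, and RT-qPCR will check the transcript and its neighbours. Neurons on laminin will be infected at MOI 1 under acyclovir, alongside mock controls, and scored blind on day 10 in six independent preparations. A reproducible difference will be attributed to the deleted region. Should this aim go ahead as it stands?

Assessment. Attributing a survival difference to the promoter region requires that the two infections be otherwise equivalent. Dose is the first consideration. Both viruses will be expanded on the same cells and titred together, and the latency-associated transcript is dispensable for growth in Vero cells, so plaque counts should match the inocula reasonably well. Acyclovir and laminin are common to both arms, while mock cultures and blind scoring cover background death and observer bias.

The deletion could also disturb nearby expression, since the locus lies in the repeats close to ICP0 and ICP34.5. However, RT-qPCR will examine neighbouring transcripts, and the claim concerns the deleted region without specifying a particular RNA. An effect mediated through a neighbour would still fit that claim.

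The remainder of the genome is less secure. A rescuant controls for unintended mutations that it shares with the mutant, but it is itself a separately picked clone. HSV-1 stocks contain variants, and each plaque purification can fix one anywhere in roughly 152 kilobases, with further drift possible during expansion. A change affecting membrane fusion, host shutoff or thymidine kinase could alter neuronal survival while leaving the Vero titre unremarkable. Reduced kinase activity would matter especially here, because suppression of lytic replication depends on acyclovir activation. Sanger reads across the deletion would miss all of these, and prior publication does not establish the sequence of the new stocks. Six neuronal preparations would simply reproduce such an artefact, since each receives the same two viruses.

The pair is more likely than not to be sound, but this risk bears directly on the sole conclusion and is inexpensive to examine compared with six primary cultures. The aim should therefore proceed with one addition: both expanded working stocks will undergo whole-genome sequencing before neurons are infected. Attribution to the promoter region will be justified if they differ by no other plausibly functional variant at substantial frequency, and any stock failing that comparison will be replaced.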